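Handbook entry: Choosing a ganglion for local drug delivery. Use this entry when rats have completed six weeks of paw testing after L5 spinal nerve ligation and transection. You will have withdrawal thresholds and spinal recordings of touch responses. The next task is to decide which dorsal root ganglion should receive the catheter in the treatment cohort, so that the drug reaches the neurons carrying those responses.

Late touch responses may travel through spared L4 or through L5 axons that bypassed the ligature and reached the paw by weeks three to four. Choosing L4 automatically could leave input untreated.

1. Inspect the knot's ventral side microscopically, because new growth is translucent and easily overlooked.
2. Record from most of the centrally cut L5 dorsal root while stimulating the sciatic nerve and paw, because appearance cannot establish disconnection. Do this last, as it is destructive.
3. Keep both ganglia as candidates if L5 responds, because conduction alone does not establish which drives withdrawal.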